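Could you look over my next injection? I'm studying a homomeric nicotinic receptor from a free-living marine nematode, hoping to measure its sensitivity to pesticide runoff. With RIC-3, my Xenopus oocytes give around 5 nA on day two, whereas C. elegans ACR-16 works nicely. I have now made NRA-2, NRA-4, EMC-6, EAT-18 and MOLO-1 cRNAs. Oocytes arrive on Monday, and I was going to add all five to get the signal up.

Split Monday's oocytes into separate groups. Helper effects don't add up reliably, and even two useful proteins can give less current together than either gives alone. If your full mixture failed, you might discard exactly the protein you need.

Prepare your receptor with RIC-3, then three versions supplemented with NRA-2, NRA-4 or EMC-6 respectively. Make ACR-16 with RIC-3 your fifth group. Leave EAT-18 and MOLO-1 for later, as they have less support. Inject 50 nL containing 12.5 ng of each transcript.

Apply 100 µM acetylcholine to 12 to 15 oocytes from every group on the same day. Carry on to day three or beyond, since day two may show only half as much current.

NRA-2 is my first guess, but this advice comes mainly from one filarial receptor, so verify your winner with another frog's oocytes. Afterwards, introduce other helpers individually and drop any that fail to improve on it. If no single addition helps, test pairs. Top up with unrelated cRNA so that RNA load cannot explain the differences.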